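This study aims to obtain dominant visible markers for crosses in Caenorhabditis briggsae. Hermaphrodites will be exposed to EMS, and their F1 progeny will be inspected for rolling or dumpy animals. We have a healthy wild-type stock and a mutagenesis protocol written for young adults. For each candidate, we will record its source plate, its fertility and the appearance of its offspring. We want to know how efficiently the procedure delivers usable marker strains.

We will treat synchronized L2 larvae instead of adults, timing the first molt on a pilot plate. EMS damage can take several divisions to become a mutation, so adult treatment risks mosaic F1s that look mutant but transmit nothing. Early treatment lets mutations become fixed in the parental germline, usually with only small sibling clusters.

Efficiency will be independent heritable lines per treated parent, counting one line per plate. Because this advice rests on limited C. elegans evidence, we will also divide transmitting candidates by fertile candidates, and treat earlier if that fraction is low.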